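An electric pulse is meant to drive RNA into tiny vesicles held on beads. But leave out the pulse and you still find RNA, because the beads adsorb it. You'd call it cargo, though it never got inside.

Now take antibody fragments bearing aromatic groups, and offer them artificial lipid vesicles containing no target. They can bind anyway, probably at exposed greasy sites. Each time, a surface we regarded as scenery has collected the very thing we're counting.

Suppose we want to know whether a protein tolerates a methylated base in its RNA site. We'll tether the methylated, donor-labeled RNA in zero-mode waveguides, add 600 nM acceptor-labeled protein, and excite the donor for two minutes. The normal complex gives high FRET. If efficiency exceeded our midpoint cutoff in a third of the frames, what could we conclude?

Ask what else that protein can touch. The well offers plenty of surface for weak contacts, just as the beads and lipids did, and we're watching that surface along with the RNA. We might announce that methylation is tolerated when it actually abolishes binding.

With beads or lipids, you'd coat the surface. Here you can sort the signals afterward, thanks to a fact about waveguides: stuck protein brightens the acceptor, even with only the donor excited, but doesn't dim the donor. That fools an efficiency cutoff. So cut out donor blinks and bleaching, then calculate A × (D − D0)². A is the acceptor intensity, D is the donor, and D0 is that molecule's median unbound donor level. Draw one threshold for each trace, clear of its baseline, and claim binding only if the surviving events begin and end with opposing steps.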